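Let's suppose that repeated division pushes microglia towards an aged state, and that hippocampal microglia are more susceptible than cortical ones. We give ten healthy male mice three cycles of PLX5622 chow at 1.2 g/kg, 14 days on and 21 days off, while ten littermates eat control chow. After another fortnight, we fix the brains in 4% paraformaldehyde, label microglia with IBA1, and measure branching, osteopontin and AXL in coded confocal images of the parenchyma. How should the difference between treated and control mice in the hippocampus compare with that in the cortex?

We should see a larger difference between treated and control mice in the hippocampus than in the cortex. Treated hippocampal microglia should be less branched and show more osteopontin and AXL, while cortical microglia should shift less in the same direction, perhaps only slightly.

PLX5622 blocks CSF1R and removes most microglia. Each time we withdraw it, the survivors divide to refill the tissue, so three cycles force many more divisions than control microglia undergo. Both regions are repopulated this way, and by our assumption the hippocampal cells age more in response. We collect the brains five weeks after the last dose, when the temporary immature shape of newly repopulating cells should largely have resolved.

Since IBA1 also labels macrophages, we might wonder whether we are scoring those as aged microglia. For that to explain the result, they would have to settle in the parenchyma in substantial numbers, especially in the hippocampus. Our mice, however, are healthy, with no irradiation or injury to encourage monocyte engraftment, and repopulation under these conditions comes overwhelmingly from surviving resident microglia. Border-associated macrophages occupy the meninges, choroid plexus and perivascular spaces, so they contribute very few of the cells in our parenchymal images, too few to drive the averages.

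We can therefore read the larger hippocampal change, with each region measured against the same region in control littermates, as the stronger response of its own microglia to repeated turnover.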